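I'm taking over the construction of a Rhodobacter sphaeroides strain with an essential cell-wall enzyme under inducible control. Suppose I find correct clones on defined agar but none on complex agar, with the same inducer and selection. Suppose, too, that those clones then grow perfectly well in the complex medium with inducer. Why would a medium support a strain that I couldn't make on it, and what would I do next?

I'd be looking at two separate abilities. Getting through construction and growing as an established culture are different tests, and passing the second doesn't guarantee the first.

This pattern has been briefly noted in Caulobacter strains with engineered OpgH expression, which can be obtainable in minimal M2G when PYE yields none. Even there the reason is unknown. PYE's low osmolarity might matter, or slower growth might help cells survive construction. I can't adopt either explanation for Rhodobacter, or assume that adding salt would fix my plates.

I can test whether the difference is repeatable. I'll split a fresh construction and a neutral control across both media, hold inducer and selection constant, wait for slow colonies and genotype about 24 per medium. If only the control appears, I'll check complementation and construct toxicity. If it fails too, I'll review my technique.

If defined agar reproducibly improves recovery, I'll build this strain and its derivatives there with inducer, and keep the complex medium for growing finished clones.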